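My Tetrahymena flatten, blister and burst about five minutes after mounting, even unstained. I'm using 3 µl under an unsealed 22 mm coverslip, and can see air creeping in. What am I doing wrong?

You're crushing them as the mount dries. Under a 22 mm square coverslip, 3 µl makes a layer only about 6 µm deep, while the cells are roughly 20 µm wide, and evaporation pulls the glass lower still.

- Support the coverslip on two strips of double-sided tape, giving roughly 80 to 100 µm of clearance.
- Fill the chamber, which usually takes 20 to 30 µl.
- Seal with VALAP or petroleum jelly, since nail polish solvents can harm cells.

They will swim freely in this chamber. To hold them, use about 12 µl with 20 to 25 µm beads as spacers instead. If they still burst with room to swim, try rinsed glass and their own culture medium to check for detergent residue or a bad buffer.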